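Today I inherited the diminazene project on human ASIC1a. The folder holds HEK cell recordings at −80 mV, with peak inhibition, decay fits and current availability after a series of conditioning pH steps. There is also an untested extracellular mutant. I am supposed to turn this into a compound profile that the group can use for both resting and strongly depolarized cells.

Can I list a single desensitization shift? Diminazene is a cationic blocker, so probably not without checking. If it affects desensitization from the pore, depolarization could relieve that effect along with block. Amiloride loses nearly all of its ASIC3 midpoint shift at positive voltage while still slowing decay. I do not know whether my pair behaves similarly, but I cannot let decay stand in for availability.

I therefore need interleaved control and drug curves at −80 and +50 mV, using one pipette solution and one calcium concentration. From pH 8, I will condition for 20 seconds with or without drug, test at drug-free pH 6, and check longer exposures. Points 0.05 units apart near the control midpoint, plus a wider range, should catch small or large shifts. I will fit 1/[1 + 10^(n(pH50 − pH))] with a free slope and tabulate midpoint shift, block and decay separately by voltage.

The mutant needs a drug-free curve first. If its gating is already abnormal, losing modulation will not tell me where diminazene binds.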